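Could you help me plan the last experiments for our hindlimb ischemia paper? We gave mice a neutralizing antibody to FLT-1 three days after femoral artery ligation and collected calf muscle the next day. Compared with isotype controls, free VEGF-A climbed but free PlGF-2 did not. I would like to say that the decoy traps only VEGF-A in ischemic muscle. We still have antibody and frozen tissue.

First find out whether your antibody can dislodge PlGF-2. Releasing VEGF-A from an overlapping site does not guarantee it.

Bind each ligand to immobilized FLT-1, then add isotype or antibody around the expected muscle concentration for six hours, with ligand maintained throughout. Wash and measure what is retained. The displaced share is one minus the background-corrected ratio of antibody to isotype signal.

If PlGF-2 detaches, your result suggests little sequestration or rapid clearance. If it remains attached, withhold the claim and measure PlGF-2 complexes with FLT-1 in your frozen control muscle.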